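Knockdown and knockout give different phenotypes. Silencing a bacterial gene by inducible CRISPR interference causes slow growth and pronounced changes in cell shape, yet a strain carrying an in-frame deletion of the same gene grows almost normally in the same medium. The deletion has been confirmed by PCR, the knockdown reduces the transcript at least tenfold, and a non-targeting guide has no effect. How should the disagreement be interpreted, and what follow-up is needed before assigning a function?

The likeliest explanation is polarity: CRISPRi also silences downstream genes in an operon, which an in-frame deletion spares. Alternatives are a suppressor or adaptation in the deletion strain, or an off-target effect, which a non-targeting guide cannot exclude.

1. Induce the same guide in the deletion strain. If the target site is gone and defects persist, they are off-target.
2. Test two independent guides and measure downstream transcripts by RT-qPCR.
3. Complement the knockdown with a guide-resistant copy and, separately, the downstream genes. Rescue identifies the responsible gene.
4. If the target itself rescues, sequence the deletion strain and parent for suppressors or a retained copy. Even if nothing appears, the defect may have faded with passaging. Freeze fresh, independent deletions immediately and compare their growth and shape with descendants passaged at least five times. If defects weaken, judge severity from the earliest stocks.

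If fresh deletions also look normal, follow inducible depletion over time to detect earlier adaptation. Assign function only after gene-specific rescue.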